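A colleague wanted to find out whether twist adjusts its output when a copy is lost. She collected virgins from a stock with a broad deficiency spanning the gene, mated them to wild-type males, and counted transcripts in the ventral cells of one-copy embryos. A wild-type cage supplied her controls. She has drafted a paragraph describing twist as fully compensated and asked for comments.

The claim is provisional, because the groups had different mothers. Females lacking one copy of many genes can produce eggs that elevate zygotic expression, disguising partial compensation as complete. She should run both cross directions side by side and base her estimate on deficiency fathers mated to wild-type mothers, matching her controls. Compensation is 2R − 1, where R is mean one-copy expression over mean two-copy expression. Not every deficiency need have this effect, so she should bootstrap embryos to compare directions. If they disagree, she should report both and trust the maternally matched value.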